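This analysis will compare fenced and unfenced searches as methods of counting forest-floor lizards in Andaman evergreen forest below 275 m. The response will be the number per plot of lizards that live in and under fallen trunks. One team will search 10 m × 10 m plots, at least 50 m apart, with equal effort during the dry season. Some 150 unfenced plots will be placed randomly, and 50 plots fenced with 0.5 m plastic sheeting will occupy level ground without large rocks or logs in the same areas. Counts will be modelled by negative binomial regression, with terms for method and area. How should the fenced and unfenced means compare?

A plot count reflects the number of lizards present multiplied by the chance of finding each one. Fencing should raise that chance by preventing escape, so on identical ground it should give the higher mean. Here, however, the animals counted live in and under fallen trunks, and fenced plots are selected to lack large logs. Random unfenced plots will contain trunks at their natural frequency, whereas fenced plots largely exclude the habitat being sampled.

This effect is likely to outweigh the fence. As a rough illustration, if open searches miss half the lizards, perfect fencing could at most double the count. If log-free plots hold a tenth as many trunk dwellers, the fenced mean would still be only a fifth of the unfenced mean. A fence that did nothing would also give a large deficit, so the result cannot distinguish a useful fence from a useless one. The area term cannot help, because the habitat difference lies within areas, and a log covariate cannot recover the effect of fencing around trunks when no fenced plot contains them.

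The fenced mean should therefore be much lower, probably near zero apart from strays and animals under small debris. The method coefficient would mainly reflect the absence of logs. To compare methods, choose plots containing trunks that can be enclosed and randomly assign fencing among them. Restricting the present analysis to level, log-free plots in both groups would be fairer, but would probably leave too few of these lizards to be informative.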